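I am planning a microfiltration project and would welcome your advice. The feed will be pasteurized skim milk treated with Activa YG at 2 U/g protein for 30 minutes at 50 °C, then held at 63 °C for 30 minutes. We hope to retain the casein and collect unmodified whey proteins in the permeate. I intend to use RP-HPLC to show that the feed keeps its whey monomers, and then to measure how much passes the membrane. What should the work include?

Put a non-reducing gel of the feed ahead of any filtration. Your treatment makes the major whey monomer bands fade in a dose-dependent way, yet the HPLC whey peaks can stay level or climb. Changing to another reversed-phase method will not settle the matter.

First, split one milk lot among 0, 1, 2 and 3 U/g, with identical incubation and heating. Reserve some enzyme-free milk without the 63 °C hold, to distinguish the preparation's effect from the negligible effect of that hold.

Second, run matched loads on non-reducing SDS-PAGE, using a 4–20% gradient and milk protein standards. Whey bands that are paler than those in the heated zero-dose lane mean monomer loss. The comparison is qualitative, so try calibrated densitometry if you must have a figure. Use HPLC areas only for casein monomers and untreated milk.

Third, test the cause before naming it. Cross-linked products probably run beneath the whey peaks, but this has not been demonstrated, nor has cross-linking been shown to be what fades the bands. Examine milk given an equal dose of previously inactivated enzyme by HPLC and by gel, and use a reducing gel to look for disulfide aggregation.

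Fourth, measure bulk transmission by nitrogen. Bring permeate and retentate samples to pH 4.6, remove the precipitate through a 0.45 µm filter, and calculate filtrate protein as Dumas nitrogen × 6.38. Transmission is the permeate concentration divided by the retentate concentration. This assay may count enzyme-modified whey protein as well, so high transmission does not show that the protein is unmodified.

Report that ratio as bulk whey protein transmission, and leave out the claim that the feed keeps its whey monomers unless your 2 U/g lane matches the heated control.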